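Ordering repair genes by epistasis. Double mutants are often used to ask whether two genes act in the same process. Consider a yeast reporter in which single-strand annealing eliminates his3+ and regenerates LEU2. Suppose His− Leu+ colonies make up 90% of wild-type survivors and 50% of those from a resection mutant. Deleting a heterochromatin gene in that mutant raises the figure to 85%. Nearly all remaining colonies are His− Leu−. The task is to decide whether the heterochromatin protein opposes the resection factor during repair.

An epistasis argument requires that the phenotype measure repair in every genotype. Leu+ frequency may not, because an annealed reporter can be present in a colony that fails on selective medium. The second deletion could raise the count by improving growth or marker expression while leaving repair unchanged.

Hold the double negatives unassigned, and sequence junctions from at least 10–20 each for wild type, both single mutants and the double mutant. Pick from nonselective plates and include parental and Leu+ controls. Restored LEU2 lacking the intervening DNA establishes annealing, end joining requires an observed junction, and amplification failure establishes nothing.

For each genotype, calculate (His− Leu+ + f × His− Leu−) / all colonies, where f is its own annealed fraction among tested double negatives. Correct for uninduced background and carry the binomial uncertainty into the comparison. Never borrow f from another strain, since the effect is sparsely documented and its cause unknown.

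If the corrected values converge, the plates show no rescue of pathway choice. Test separately for rescue of survival and of timing, using qPCR of both cutting and product.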